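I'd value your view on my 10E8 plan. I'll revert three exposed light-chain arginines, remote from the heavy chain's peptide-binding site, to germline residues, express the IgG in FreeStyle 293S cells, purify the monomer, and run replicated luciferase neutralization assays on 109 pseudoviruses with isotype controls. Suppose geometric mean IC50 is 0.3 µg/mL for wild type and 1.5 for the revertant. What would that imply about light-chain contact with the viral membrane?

Let's begin with what we have changed. Removing three arginines takes roughly three positive charges off each Fab, away from the peptide site. Since 10E8 binds right beside a membrane containing anionic lipids, that could weaken its approach or positioning. A fivefold shift would correspond to roughly 1 kcal/mol if potency tracked affinity, which is reasonable for a few weak electrostatic contacts.

Could we instead have damaged the fold or the binding loop? It wouldn't take a large affinity loss to give fivefold, so we should consider it. However, these side chains are exposed and remote from the site, and we are replacing them with residues that this light-chain framework naturally carries. We are also purifying monomer, which removes aggregates and misassembled material. A subtle effect on the loop remains possible, but it is the less likely explanation.

What about the handling? Both antibodies pass through the same cells, columns and plastics, and we would need to lose about 80% of the revertant selectively to mimic this result. That is implausible for a soluble monomer quantified after purification, especially in serum-containing medium. If we use DEAE-dextran to boost infection, it does touch our mechanism, because a polycation can mask negative surfaces. We would expect that mainly to shrink a charge-dependent difference, and it is unlikely to invent one.

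So we can conclude that the three arginines together contribute about fivefold to neutralization potency, and that this supports a light-chain surface interacting with, or lying close to, the viral membrane. The evidence is indirect: it doesn't distinguish specific headgroup binding from general electrostatic attraction, or tell us which arginine matters. To strengthen the assignment, we would look for unchanged binding to soluble epitope peptide alongside weaker binding to the same epitope in anionic liposomes.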